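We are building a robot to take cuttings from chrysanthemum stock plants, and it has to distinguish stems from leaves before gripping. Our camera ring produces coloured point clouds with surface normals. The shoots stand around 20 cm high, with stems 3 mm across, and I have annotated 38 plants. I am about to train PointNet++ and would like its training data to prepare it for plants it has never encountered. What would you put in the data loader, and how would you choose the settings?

Include random coordinate displacements, and test ones much wider than the stems. Keeping them below 3 mm seems sensible for a precise robot, but may do almost nothing against overfitting on so few plants. The useful standard deviation could be 8-22 mm. Such smearing probably makes memorised positions useless while colour and normals remain informative. The robot will still receive sharp clouds.

1. Normalise plants to unit height and store their normals before adding noise.
2. At each training load, replace every coordinate c with c + σz, drawing a new standard normal z each time. Remove any clipping. Preserve colours, normals and labels, and add nothing during evaluation.
3. Compare σ = 0, 0.02, 0.04, 0.08 and 0.12, however wrecked the previews appear. Continue upwards until validation stem F1, averaged over seeds, flattens, and choose within that flat region.
4. Verify that held-out loss no longer rises, then test on unused plants.

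Also try fresh subsampling every batch and rotation about the vertical, although gains may overlap. These ranges have little testing behind them, so let your own validation decide.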